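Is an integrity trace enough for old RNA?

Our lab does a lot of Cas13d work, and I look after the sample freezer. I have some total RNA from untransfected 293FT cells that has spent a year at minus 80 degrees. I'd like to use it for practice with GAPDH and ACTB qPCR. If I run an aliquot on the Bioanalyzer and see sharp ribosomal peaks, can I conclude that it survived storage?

Yes, that is what the trace is for.

Ribosomal peaks give false reassurance when people use them to judge the specificity of Cas13d knockdown. In transfected 293FT cells, DjCas13d acting on a highly expressed transcript commonly changes hundreds of other genes, and the peaks can remain intact. hfCas13d changes far fewer. The picture isn't uniform across labs, so colleagues doing those experiments should start with hfCas13d and test both against an untargeted reporter.

Your cells were never transfected, and you are only asking whether the RNA has degraded. You need no enzyme comparison.

Thaw an aliquot on ice, measure its concentration, and load an amount within the chip's range. Look for distinct 18S and 28S peaks, a low baseline between them, and little accumulation of short fragments. An RNA integrity number of about 8 or higher is comfortably good for this purpose. If you have the original trace, compare the two.

If the sample passes, split it into single-use tubes and go ahead with your qPCR, including the usual control without reverse transcriptase.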